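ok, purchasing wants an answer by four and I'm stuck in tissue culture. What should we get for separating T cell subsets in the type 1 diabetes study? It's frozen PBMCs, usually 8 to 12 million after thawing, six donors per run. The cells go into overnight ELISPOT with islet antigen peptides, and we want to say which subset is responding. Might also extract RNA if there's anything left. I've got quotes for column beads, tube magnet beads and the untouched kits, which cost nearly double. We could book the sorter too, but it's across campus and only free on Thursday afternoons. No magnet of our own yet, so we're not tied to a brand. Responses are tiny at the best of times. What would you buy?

Buy the tube magnet beads, CD4 and CD8 (such as Dynabeads), plus a magnet that holds several tubes, and use them for depletion. The depleted fractions stay untouched and retain antigen-presenting cells, and six donors are manageable in parallel. Check that the quoted beads are suitable for depletion.

1. Rest the thawed cells, keep about two million whole, and split the remainder between CD4 and CD8 depletion.
2. Plate about 300,000 per well in triplicate, with matched DMSO controls for each fraction and a positive control. Expect enough for only one or two peptide pools.
3. Assign the subset by which depletion removes the response while the other preserves it. Check depletion by flow, and allow for enrichment of the remaining cells.
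4. Lyse any bead-bound cells you aren't plating straight away and freeze at minus 80°C for RNA. These are unstimulated, and the CD4 fraction may include monocytes.

You may be able to skip the split and double your wells per subset, because CD8 cells respond to peptide while still on Dynabeads. Do one CD8 separation and plate both fractions, reporting spots per starting PBMCs. Don't reverse it, as bead-bound CD4 cells can respond poorly. Sensitivity for tiny responses is uncertain, so first compare with CD4-depleted cells in a weak responder. Titrate long peptides separately, since CD8 cells may need about tenfold more than suits CD4 cells.

Columns are better if highly pure cells for RNA become the priority. I'd skip the untouched kits, since you'd pay double and have to add antigen-presenting cells back to the CD4 cells. The sorter costs too many cells and ties you to Thursdays.

With tiny responses, replicates matter most, so for low-yield donors use the single separation once validated, or run just whole and CD4-depleted cells with extra wells. Order small packs first and try them on a known responder before using study samples.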